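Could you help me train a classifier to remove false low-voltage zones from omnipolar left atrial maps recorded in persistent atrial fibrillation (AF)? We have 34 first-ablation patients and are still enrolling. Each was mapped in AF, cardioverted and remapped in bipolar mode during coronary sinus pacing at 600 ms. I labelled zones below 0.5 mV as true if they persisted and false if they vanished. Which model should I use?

Repair the labels first. Some tissue loses voltage only when activated rapidly, so most of your "false" zones, perhaps nine in ten, may return with fast pacing. Your classifier would learn to erase reproducible abnormalities.

In new patients, add a 250 ms map after the slow one and before ablation, keeping the catheter, settings, pacing site and density unchanged. Require 1:1 capture, pause if pressure drops, and analyse anyone needing slower pacing separately. Pair points within 3 mm and apply 0.5 mV throughout.

Label AF zones fixed if low at 600 ms, functional if normal there but low at 250 ms, and unconfirmed if normal at both. Vanished zones in your existing 34 patients are indeterminate, so train on patients with both references.

Then try penalised logistic regression to distinguish unconfirmed zones from the rest, splitting training and test sets by patient. Expect few unconfirmed examples and plan enrolment accordingly. The output will predict reproducibility, which establishes neither fibrosis nor a reason to ablate.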